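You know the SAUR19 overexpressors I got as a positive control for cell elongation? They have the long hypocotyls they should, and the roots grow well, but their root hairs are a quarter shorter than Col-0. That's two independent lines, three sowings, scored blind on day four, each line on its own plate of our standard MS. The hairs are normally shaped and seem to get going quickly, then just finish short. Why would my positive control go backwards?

My best bet is that SAUR19 is working, and the lines are acidifying their own plates. It activates the plasma membrane proton pump by inhibiting PP2C.D phosphatases, which reliably boosts diffuse growth. But low external pH shortens hairs, so they can start quickly and then stop early. Even the usual 0.5 g/L MES (about 2.5 mM) is too weak to prevent this.

Sow them beside Col-0 on your standard medium and on 10 mM MES (1.95 g/L anhydrous), both at pH 5.7, and score at the same age. If their hairs catch up with or overtake Col-0 on the stronger buffer, that implicates external pH. Bromocresol purple in unbuffered medium will show acidification.

Meanwhile, recheck your existing images, since faster roots may be skewing the scoring. At a fixed distance from the tip, their hairs are younger, so measure where length has plateaued.

If the shortening persists, try more MES, checking that Col-0 still grows normally. Constant pumping might also disturb the pH oscillations that tip growth depends on. Film both genotypes every 5 minutes for eight to ten hours. Normal or faster growth with earlier arrest would confirm your impression, though not its cause. Then see whether a low fusicoccin dose series reproduces it in Col-0, which would support pump activation as the cause.

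Keep the lines as your hypocotyl control. For longer hairs, use Col-0 on about 50 nM IAA or 1 µM ACC.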